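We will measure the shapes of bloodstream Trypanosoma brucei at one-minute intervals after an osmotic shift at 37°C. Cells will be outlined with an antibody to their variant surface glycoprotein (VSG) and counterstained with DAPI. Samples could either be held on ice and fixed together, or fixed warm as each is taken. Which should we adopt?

Antibody detection after chemical treatment can miss targets whose sites have become covered. Oxidised proteins can fade from blots, probably for that reason. In trypanosomes, warm formaldehyde apparently seals the coat over underlying proteins, even against Triton, so those targets call for cold washing and fixation at 0°C.

To be hidden that way, however, the target must lie beneath the coat. Yours is the coat, and VSG stains after warm fixation. Immediate fixation also preserves your timing.

1. Mix each sample at once with an equal volume of 6% paraformaldehyde at 37°C.
2. After 10 minutes, wash twice and settle on poly-lysine.
3. Block and stain for VSG as usual.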